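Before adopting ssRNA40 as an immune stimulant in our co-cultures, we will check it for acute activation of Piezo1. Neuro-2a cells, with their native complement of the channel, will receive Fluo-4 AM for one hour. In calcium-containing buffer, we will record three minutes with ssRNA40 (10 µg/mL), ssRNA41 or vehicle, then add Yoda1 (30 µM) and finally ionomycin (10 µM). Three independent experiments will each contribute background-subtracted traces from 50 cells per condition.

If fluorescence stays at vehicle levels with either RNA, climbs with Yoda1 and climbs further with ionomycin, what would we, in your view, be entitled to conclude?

A negative result depends on the cells being able to respond, which matters when Piezo1 is present only at native levels. The Yoda1 rise would show that these same cells have enough functional channel to give a signal, and the further rise with ionomycin would confirm that the dye has range to spare. Three minutes is ample for an acute agonist, which should act within seconds to tens of seconds, and three independent experiments guard against one poor preparation. You would be entitled to conclude that ssRNA40 at 10 µg/mL, like ssRNA41, causes no detectable acute Piezo1-mediated calcium rise in Neuro-2a cells under these conditions.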